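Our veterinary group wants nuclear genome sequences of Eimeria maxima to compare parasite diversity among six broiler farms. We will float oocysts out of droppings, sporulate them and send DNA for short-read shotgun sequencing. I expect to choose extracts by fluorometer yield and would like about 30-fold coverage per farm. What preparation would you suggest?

Find out how much of the DNA is parasite before extracting whole batches, because a fluorometer counts bird and bacterial DNA too. With cecal oocysts of Guelph-strain E. tenella, a good yield can hide a tiny mapped share, and extraction straight after sporulation can sacrifice about nine-tenths of the depth available at five weeks. That isn't established for E. maxima or droppings, so test your material.

Split off two equal sporulated aliquots per farm and bleach one. Wash and bead-beat both, then count genomes by single-copy nuclear qPCR. Multiply by genome mass and divide by total DNA mass. The E. tenella figure is 0.06 pg, which you should adjust for your species' genome size.

Where either extract is mostly parasite, use that preparation and sequence now. Where both are poor and many oocysts or sporocysts remain unbroken, improve lysis and repeat. For the rest, aging is the first thing to try. Give them about five weeks in 2% w/v potassium dichromate, agitated at 21 °C, then wash, extract and sequence with a generous margin.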